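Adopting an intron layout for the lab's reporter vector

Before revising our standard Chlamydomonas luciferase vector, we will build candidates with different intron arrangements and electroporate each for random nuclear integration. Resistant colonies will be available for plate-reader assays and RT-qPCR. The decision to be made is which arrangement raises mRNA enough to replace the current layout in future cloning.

The usual shortcut is to extract RNA from all the colonies together, but when few express, a much better layout can appear no different from the current one.

1. Count positives among 96 random clones per layout, using the parent as background. Other labs' rates vary too widely to borrow.
2. Try bulk RNA only if positives predominate for every layout. If they don't, or if bulk mRNA is flat despite differing activity, enrich all layouts so that they are treated alike.
3. Rank about 160 clones apiece by background-corrected luminescence over chlorophyll fluorescence. Matching screen sizes avoids favoring any candidate.
4. Grow each leading five, confirm that their activity persists, and combine equal cell numbers. RNA from these pools brings out the transcript differences.
5. Run RT-qPCR on DNase-treated RNA, with parental and no-reverse-transcriptase controls to rule out background. Calculate 2^(−ΔΔCq) using GBLP and the current layout.
6. Choose the layout on its top expressers' mRNA, and record its positive rate separately so that users know how many colonies to pick.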